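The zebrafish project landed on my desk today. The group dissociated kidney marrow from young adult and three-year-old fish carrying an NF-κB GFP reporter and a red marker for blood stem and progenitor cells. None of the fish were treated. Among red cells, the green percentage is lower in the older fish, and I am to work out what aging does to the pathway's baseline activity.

Fewer green cells could accompany more signaling if faint activity goes unseen or activated cells differentiate and lose the red marker. That idea comes from one mouse line and remains unproven, so I need to check it in fish. I will first measure endogenous targets, such as nfkbiaa, in freshly sorted red cells, adding phospho-p65 if an antibody validates. Before interpreting GFP, I will compare stimulated and unstimulated aliquots at both ages and test whether green cells lose stem function more readily than their negative neighbors. I will report a decline only if the endogenous measures drop.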